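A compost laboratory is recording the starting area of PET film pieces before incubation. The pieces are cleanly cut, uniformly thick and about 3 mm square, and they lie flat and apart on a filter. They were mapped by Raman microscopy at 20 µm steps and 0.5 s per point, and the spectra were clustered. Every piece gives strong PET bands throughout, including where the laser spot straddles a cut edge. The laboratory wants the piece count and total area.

The PET bands remain strong even where the spot lies partly off the film. Fast maps read low when weak spectra go unassigned, stripping rims from fragments or removing them altogether. Such samples need optical sizing and a longer central spectrum for each particle, but that signal loss is absent here.

To see what error remains, consider a square of side L that loses a rim of width w. Its measured area is (L − 2w)², so the fractional loss is approximately 4w/L for a narrow rim. With edge spectra assigned, the boundary is uncertain by only about half a step. Setting w = 10 µm and L = 3,000 µm gives about 1%, even if every edge errs in the same direction. A piece spanning 150 strong pixels will not disappear or split either.

Proceed with the map as usual. Count connected PET regions and multiply the number of PET pixels by 400 µm². Mapping performance differs between labs, so compare one outline with its photograph as a routine check.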